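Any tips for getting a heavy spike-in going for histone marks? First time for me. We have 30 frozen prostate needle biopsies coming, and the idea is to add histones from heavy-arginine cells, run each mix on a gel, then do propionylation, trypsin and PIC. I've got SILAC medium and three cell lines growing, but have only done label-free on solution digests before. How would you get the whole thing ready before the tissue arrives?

Make one large, validated batch of heavy standard, then rehearse on spare tissue. Allow about six weeks.

- Grow all three lines with Arg10, light lysine and 10% dialyzed serum for at least eight doublings. Add about 200 mg/L proline to limit arginine conversion.
- Run each line alone, looking for over 98% incorporation and little heavy proline. Residual light signal inflates your tissue values.
- Acid-extract the histones, pool equal amounts and freeze single-use aliquots at -80 °C. About 300 µg covers the study, practice and repeats. Two lines will do if one labels poorly.
- Practice on biopsy-sized pieces. Isolate nuclei and lyse them directly in SDS, since acid extraction loses too much from tiny samples.
- Mix roughly 2 to 4 µg of sample histones 1:1 with standard before the gel. Match by Coomassie histone bands, because total protein misleads.
- Cut out the 10 to 20 kDa region, propionylate and digest overnight. Extract with 50% then 100% acetonitrile, omitting formic acid, which impairs labeling.
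- Concentrate the peptides and bring to 10 µL in 100 mM TEAB, pH 8.5. Avoid Tris and ammonium buffers at that step, as they consume PIC. Start with 3 µL of fresh 5% (v/v) PIC in acetonitrile for 90 minutes at 37 °C, since the in-solution recipe (1%, 60 minutes) can leave gel-extracted peptides partly unlabeled.

You're ready when three practice preps give over 95% labeling, searched with PIC as a variable modification, and CVs below about 20% for common marks. Randomize the biopsies across batches, each with a standard-only lane, and ask pathology now about tumor content and OCT, which needs washing out.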